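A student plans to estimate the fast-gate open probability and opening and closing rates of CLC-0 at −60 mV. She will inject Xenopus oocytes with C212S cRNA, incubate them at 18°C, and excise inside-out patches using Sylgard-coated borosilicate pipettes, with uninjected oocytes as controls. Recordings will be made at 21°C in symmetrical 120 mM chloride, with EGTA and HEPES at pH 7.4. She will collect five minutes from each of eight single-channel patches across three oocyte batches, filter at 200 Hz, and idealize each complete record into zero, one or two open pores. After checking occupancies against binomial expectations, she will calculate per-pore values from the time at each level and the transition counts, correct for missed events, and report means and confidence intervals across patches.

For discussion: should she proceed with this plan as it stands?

Binomial analysis suits a channel with two identical, independent pores that remain available throughout the recording, so I start with whether this one qualifies. Wild-type CLC-0 also has a slow gate that shuts both pores together. Including those long closures would inflate the zero level and depress both open probability and opening rate. However, C212S essentially removes that slow inactivation while preserving fast gating. Using complete records is therefore reasonable, and her occupancy check should expose any substantial residual closures.

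Next I consider whether 200 Hz filtering is too heavy, as it would be for many channels. The dead time is roughly one millisecond, whereas this gate's dwell times near −60 mV should be roughly ten to a few tens of milliseconds. Most events will be resolved, and she is correcting for the remainder. Each pore should pass roughly half a picoampere, which is distinguishable at that bandwidth with coated pipettes. Five minutes should provide thousands of transitions.

Oocytes bring their own calcium-activated chloride channels, but EGTA at the exposed cytoplasmic face should keep those quiet, and uninjected controls will show what remains. A hidden second CLC-0 channel is unlikely, because pores are open often enough at this voltage to reveal third and fourth levels quickly. Fast gating depends on chloride, pH and temperature, but all three are specified, and excision gives her control of both solutions.

Finally, I check that the measurements yield per-pore quantities. Open probability is the fraction of time with two pores open plus half the fraction with one. The opening rate is the number of opening steps divided by the total closed-pore time, counting the zero level twice, and the closing rate follows in the same way. Her idealization supplies all of these.

She should proceed as planned. I am quite confident that the risk of misleading estimates is low, chiefly because the mutation suppresses the slow closures that would otherwise contaminate an analysis of complete records.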